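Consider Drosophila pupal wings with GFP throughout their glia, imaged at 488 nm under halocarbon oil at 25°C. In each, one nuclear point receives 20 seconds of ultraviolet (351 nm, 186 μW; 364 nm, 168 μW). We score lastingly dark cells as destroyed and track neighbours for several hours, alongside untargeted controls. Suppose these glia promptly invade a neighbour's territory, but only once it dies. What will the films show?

Let's start with the dose. The two lines total 354 μW, so 20 seconds delivers about 7 mJ. If we focus that into roughly a square micrometre, we get several hundred thousand joules per square centimetre. Even averaged over a nucleus, we have tens of thousands, whereas tens to hundreds of joules per square centimetre of whole-cell UVA can kill cultured cells. The comparison is rough, but it leaves a wide margin for lethal damage.

Could we nevertheless just be bleaching the cell? Free GFP crosses a nucleus in about a second and exchanges with the cytoplasm over seconds to minutes, so much of the nearby pool can pass through the beam. Immediate darkness therefore tells us little. For lasting darkness to fool us, though, the cell must both survive that dose and fail to regain its signal. GFP in a process 50 micrometres away needs roughly a minute or more to arrive, so some should escape the exposure and flow back. Meanwhile, a living cell keeps translating GFP, which matures in roughly tens of minutes to an hour. Full brightness might take many hours, but we only need a detectable return, and our films are long enough for that. Living cells that stay completely dark should be uncommon.

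We should also set the speed of darkening against the speed of death. Fluorescence can fall in seconds, while a fatally injured cell may take minutes to an hour or more to break down. A short delay before invasion would therefore not mean that the neighbours respond slowly.

We expect the films to show targeted cells going dark and staying dark, sometimes with visible fragments, and neighbouring glia extending into their territory promptly as they die. Untargeted controls should keep their boundaries. An occasional survivor should brighten again and hold its territory, so lasting darkness is a reasonable score for destruction here.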